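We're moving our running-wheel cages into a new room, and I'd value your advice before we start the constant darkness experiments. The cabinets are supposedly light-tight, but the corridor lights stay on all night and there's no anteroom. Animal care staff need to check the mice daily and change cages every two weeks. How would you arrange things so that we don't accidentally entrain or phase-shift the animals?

I'd build a light lock inside the door with overlapping blackout curtains, seal the door frame, and tape over the room light switch and equipment LEDs. Then sit inside for 20 minutes to spot leaks, and check each closed cabinet with a bright torch inside it.

Have staff open cabinets only with the room door shut, using infrared goggles. Very dim red light is the fallback, but mice aren't completely blind to it. Vary daily check times, since regular disturbance can entrain them.

Cage changes can shift phase too, so change just before darkness begins, carry over some bedding, and measure period between changes.

Put a light logger in each cabinet and pilot a few wild types for two weeks. C57BL/6J mice should free-run at about 23.6 hours, so exactly 24 suggests entrainment.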